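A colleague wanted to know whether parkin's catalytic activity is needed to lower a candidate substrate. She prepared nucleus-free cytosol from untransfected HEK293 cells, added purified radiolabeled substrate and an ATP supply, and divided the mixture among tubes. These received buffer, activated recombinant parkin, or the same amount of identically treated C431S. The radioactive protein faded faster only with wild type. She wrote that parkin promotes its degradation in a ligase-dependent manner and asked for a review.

Her control suits the experiment, and her reading is sound.

The time to distrust a catalytic cysteine mutant is when cells are continually making the target from its own gene. Parkin can repress transcription as well as attach ubiquitin, and C431S can lose both abilities. A restored band might then reflect restored mRNA. In that setting, one keeps the enzyme intact and moves it away from DNA with a nuclear export signal.

Here, the labeled substrate was added as finished protein to cytosol without nuclei. No change in transcription could alter its amount. All tubes also came from one extract, so the parkin variants had no earlier opportunity to change its composition through gene expression. An export fusion would have no nucleus to leave.

She should finish the usual analysis by expressing the labeled protein in each lane, including any ubiquitinated ladder, as a fraction of the starting signal. She can then compare decay rates across independent preparations. A tube containing proteasome inhibitor would test which machinery is responsible. Her conclusion can stand as a statement about degradation in this extract.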